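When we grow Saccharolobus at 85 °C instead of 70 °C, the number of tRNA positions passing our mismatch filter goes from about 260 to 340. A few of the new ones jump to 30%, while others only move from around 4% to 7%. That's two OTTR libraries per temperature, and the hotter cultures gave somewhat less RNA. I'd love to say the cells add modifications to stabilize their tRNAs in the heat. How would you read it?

I'd read it as promising evidence that some modifications increase with temperature, which fits thermophile biology but doesn't yet show stabilization. The jumps to 30% are your best candidates, while moves from 4% to 7% may inflate the count just by crossing your filter. At G and C, 7% can be OTTR background, even when statistically significant.

1. Recount with starting cutoffs of 10% for G/C and 5% for A/U (adjusted p < 0.05), keeping weaker significant sites as tentative. Compare mismatch rates at matched depth, requiring changes well beyond the replicate spread.
2. Add at least a third culture per temperature, matching growth phase, RNA input and library batch. Check integrity, since lower yield could reflect heat damage.
3. See whether the large changes fall at known modification positions, then confirm by LC-MS of purified tRNA, which also detects ribose methylations and ac4C that OTTR largely misses.

For now, say "temperature-dependent modification signatures." Claiming stabilization needs melting curves, ideally supported by a heat-sensitive enzyme mutant.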